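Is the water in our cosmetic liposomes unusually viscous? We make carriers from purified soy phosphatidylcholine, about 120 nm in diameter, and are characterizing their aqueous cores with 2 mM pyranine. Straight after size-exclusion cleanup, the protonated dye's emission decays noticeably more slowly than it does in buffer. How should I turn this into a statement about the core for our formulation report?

Pyranine can lose its proton more slowly inside phosphatidylcholine liposomes without the core water being unusual. The inner leaflet supplies tens of millimolar lipid, far more than your dye, so even this hydrophilic molecule may associate with it. In POPC, expect roughly half the bulk rate of 9 ns⁻¹. That estimate has limited support and may not carry over to soy lipid.

Measure free dye, uncleaned liposomes and freshly cleaned liposomes in one buffer at one mildly acidic pH. Only the cleaned sample should be much slower, because external dye swamps the signal in the uncleaned one. Use 400 nm excitation and 440–470 nm detection. Reconvolve the early decay with your instrument response, letting the rate move between 2 and 12 ns⁻¹ from a guess of 5, and analyze the recombination tail separately.

Then test for association by varying salt and loading and looking for a slow anisotropy component. Report an "effective proton transfer rate of encapsulated dye," without converting it to viscosity. Don't call it a surface rate either, since that takes a lipid-anchored probe.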